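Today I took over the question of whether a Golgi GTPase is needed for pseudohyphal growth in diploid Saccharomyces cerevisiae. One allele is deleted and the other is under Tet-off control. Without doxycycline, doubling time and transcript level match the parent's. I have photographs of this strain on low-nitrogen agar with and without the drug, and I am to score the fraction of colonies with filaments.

What tells me that the drug-free colonies filament normally? Growth and RNA cannot. With one allele and a foreign promoter, they may have lost much of the response already, and I would be scoring only the remainder.

I will put a native-promoter copy back into this strain, then plate parent, conditional strain and add-back together, with and without doxycycline. First I will divide the untreated strain's score by the parent's. A shortfall that the add-back repairs belongs to the gene. Multiplying that ratio by the treated-to-untreated ratio gives the total effect, provided doxycycline leaves the parent unchanged.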